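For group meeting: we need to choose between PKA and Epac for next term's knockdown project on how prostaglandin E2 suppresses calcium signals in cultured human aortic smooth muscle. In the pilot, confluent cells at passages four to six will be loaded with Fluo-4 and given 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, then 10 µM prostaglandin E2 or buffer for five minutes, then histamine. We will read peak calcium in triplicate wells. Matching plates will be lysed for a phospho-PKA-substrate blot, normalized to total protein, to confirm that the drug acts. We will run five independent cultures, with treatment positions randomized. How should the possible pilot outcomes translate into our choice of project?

The tempting reading is that if Rp-8-CPT-cAMPS restores the histamine response we choose PKA, and if suppression survives we choose Epac. But the drug works by occupying cAMP-binding sites, and Epac has one too. Rp analogues can hold Epac inactive, and at 1 mM we cannot assume it is spared. We don't know how much gets into these cells, but there is a real risk that rescue would look the same whichever protein carries the signal. Our blot would not expose this, since PKA substrate phosphorylation would fall in both cases.

A failure to rescue would be ambiguous too. With 10 µM prostaglandin E2, local cAMP could outcompete the antagonist near the calcium machinery even as bulk phosphorylation drops. The analogue might also inhibit phosphodiesterases, raising the cAMP it has to compete with.

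The rest worries us less. Fluo-4 buffers calcium, but does so in every arm. Prostaglandin E2 can mobilize calcium through other receptors, though we are measuring its net suppression against buffer. Any direct effect of the drug on histamine signaling will show in the wells without prostaglandin. Five cultures and randomized positions deal reasonably with variability, but more replication cannot separate two targets of one compound. For that we need to act on something Epac lacks, such as a kinase site, and to stimulate Epac separately.

So let's replace the Rp analogue with myristoylated PKI peptide, keeping the blot to check that enough enters, and add wells given the Epac activator 8-pCPT-2'-O-Me-cAMP-AM in place of prostaglandin. We choose PKA if PKI reduces both phosphorylation and suppression. We provisionally choose Epac if suppression survives clear PKA inhibition and the activator mimics it. If both tests are positive, we start with PKA, since only it has been shown to be needed. If neither is, the pilot has not chosen for us, and Epac should not win by default.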